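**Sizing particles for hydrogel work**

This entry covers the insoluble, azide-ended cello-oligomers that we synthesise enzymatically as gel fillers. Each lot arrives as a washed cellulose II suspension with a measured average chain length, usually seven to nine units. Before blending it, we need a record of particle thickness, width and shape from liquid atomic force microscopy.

1. **Try one lot on both mica and graphite first.** Mica is the expected choice, but the limited evidence concerns shorter, p-nitrophenyl-labelled chains. Those form rigid sheets on mica and appear as soft, poorly tracked rounds on graphite.
2. **Choose by stable outlines and agreement between trace and retrace.** Height alone misleads, because both supports can give believable values. Keep the chosen support for every lot.
3. **For mica, dry 60 µL of 4 mg/mL aqueous suspension on a freshly cleaved 1 cm² piece for 16 hours.** Dilute, undried alternatives are unproven.
4. **Rinse with deionised water, remove droplets with carbon dioxide, and let a hydrophobic border set.** The border retains the imaging liquid, 220 µL of 50 mM sodium acetate, pH 5.0.
5. **Tap softly with a 0.25 N/m probe.** Excess force shifts sheets.
6. **Profile isolated sheets only.** Overlaps inflate the thickness, which should be roughly 0.5 nm per glucose unit.
7. **Log the support, drying and rehydration.** Particles in the gel may have different dimensions.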